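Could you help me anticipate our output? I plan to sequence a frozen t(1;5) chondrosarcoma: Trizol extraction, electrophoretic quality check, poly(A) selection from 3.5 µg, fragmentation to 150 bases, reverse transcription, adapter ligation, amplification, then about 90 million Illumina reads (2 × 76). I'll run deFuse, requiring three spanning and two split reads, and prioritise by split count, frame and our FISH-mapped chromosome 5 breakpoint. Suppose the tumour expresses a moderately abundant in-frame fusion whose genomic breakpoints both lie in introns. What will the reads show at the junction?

Your FISH locates a break in DNA, whereas poly(A) selection samples mostly spliced RNA. The hybrid intron containing the genomic join will be removed, so the transcript junction may sit kilobases from the true breakpoint. That offset is normally well within FISH resolution and should not upset your prioritisation.

A library chimera or misalignment could imitate a fusion. To displace yours, though, it would need many independent fragments sharing one junction, in frame and within the mapped chromosome 5 region. Random ligation products are usually isolated, and template switches seldom land exactly on splice sites. This is unlikely to mislead you if the reads have staggered starts and both flanks map uniquely.

Your fragment length also matters, because two 76-base reads cover a 150-base insert completely. Most junction-crossing fragments will therefore contain a split read, leaving fewer clean spanning pairs. However, insert sizes vary, and at this depth a moderately abundant fusion should give roughly tens to hundreds of junction fragments, so three spanning pairs should be attainable.

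Expect split reads that jump cleanly from the last base of an exon in the 5′ partner to the first base of an exon in the 3′ partner, preserving the frame, with no intronic sequence between them. Spanning pairs will place one mate on chromosome 1 and the other on chromosome 5. The fusion should pass your filters and identify the likely breakpoint introns, but not the exact DNA breaks. Confirm the transcript by RT-PCR and Sanger sequencing, and sequence genomic DNA if you need those positions.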